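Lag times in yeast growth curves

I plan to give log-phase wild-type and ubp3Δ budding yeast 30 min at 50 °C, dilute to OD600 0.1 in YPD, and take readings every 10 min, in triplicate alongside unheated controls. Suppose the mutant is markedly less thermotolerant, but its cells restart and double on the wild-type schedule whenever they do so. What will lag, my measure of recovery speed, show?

An optical density curve rises visibly only when growing cells become a noticeable share of everything scattering light. Its lag therefore depends on both when cells restart and how many can do so.

Thirty minutes at 50 °C kills most unconditioned log-phase yeast, with wild-type survival plausibly a few percent or less. The dead cells largely remain intact and scatter light, so dilution to OD600 0.1 equalizes total cell material while leaving viable inocula unequal. With identical restart and doubling times, the extra lag equals the doubling time multiplied by log2 of the wild-type to mutant survival ratio. At roughly 90 minutes per doubling, twofold lower survival adds 1.5 hours, tenfold adds about five hours, and a hundredfold adds about ten. All are easily resolved with ten-minute readings. Unheated controls cannot expose this effect because both strains begin almost fully viable.

The other handling steps are unlikely to offset it. Material leaking from dead cells adds little nutrition to fresh YPD, while settling and changes in scattering after heating mainly shift the baseline. Those effects would have to mimic several doublings to cancel a marked survival difference.

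The mutant will show a longer apparent lag, probably by hours, followed by a normal growth rate, even though its survivors recover exactly as fast as wild type. If very few survive, some wells may never rise during the run. Lag here would report killing and would be misread as slow recovery. The remedy is to plate for colony-forming units immediately after heating and subtract the delay predicted from viable counts, which should remove the strain difference. Recovery speed itself is better measured by time-lapse imaging of time to first budding among cells that go on to form colonies, or after a milder shock that leaves both strains nearly fully viable.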